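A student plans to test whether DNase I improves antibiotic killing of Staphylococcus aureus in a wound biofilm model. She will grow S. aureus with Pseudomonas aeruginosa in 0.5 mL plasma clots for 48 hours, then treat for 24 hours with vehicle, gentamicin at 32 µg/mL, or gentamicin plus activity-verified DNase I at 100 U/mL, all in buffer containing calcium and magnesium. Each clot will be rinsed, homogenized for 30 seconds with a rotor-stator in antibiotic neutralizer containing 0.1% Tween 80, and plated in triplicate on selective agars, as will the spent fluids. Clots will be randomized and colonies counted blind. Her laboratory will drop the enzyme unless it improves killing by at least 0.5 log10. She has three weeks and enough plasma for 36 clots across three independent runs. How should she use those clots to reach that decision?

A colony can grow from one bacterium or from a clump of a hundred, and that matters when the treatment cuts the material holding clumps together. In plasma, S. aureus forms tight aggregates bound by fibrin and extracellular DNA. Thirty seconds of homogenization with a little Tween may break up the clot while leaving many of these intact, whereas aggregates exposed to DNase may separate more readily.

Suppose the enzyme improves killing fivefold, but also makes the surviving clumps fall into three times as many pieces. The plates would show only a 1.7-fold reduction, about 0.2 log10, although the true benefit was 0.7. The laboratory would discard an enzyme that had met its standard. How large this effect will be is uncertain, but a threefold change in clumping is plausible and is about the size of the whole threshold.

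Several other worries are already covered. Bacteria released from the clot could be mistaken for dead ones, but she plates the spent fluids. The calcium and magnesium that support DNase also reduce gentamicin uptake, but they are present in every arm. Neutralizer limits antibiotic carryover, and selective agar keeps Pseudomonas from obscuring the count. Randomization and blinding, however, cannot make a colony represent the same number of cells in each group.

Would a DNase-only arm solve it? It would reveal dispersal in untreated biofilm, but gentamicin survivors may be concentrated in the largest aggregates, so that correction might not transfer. Is the arm still worth its clots if she also breaks up the aggregates before plating? I think so, because it then shows whether a day in DNase changes recovery or survival by itself, which she needs to know before crediting the enzyme with helping gentamicin.

She should run vehicle, DNase alone, gentamicin and the combination, with three clots per arm in each of three runs. After neutralization, every homogenate and fluid gets the same mild sonication, set on portions of the first samples so that counts plateau without harming a dispersed culture. She should also examine the suspensions she plates under the microscope to confirm that particle sizes match across arms.

She can then total the S. aureus from each clot and its fluids, and compare the log reduction from gentamicin with and without DNase. At matched dispersion, she keeps the enzyme if it adds at least 0.5 log10 and drops it if it clearly falls short. If clumping still differs, equal or higher counts leave the decision open.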